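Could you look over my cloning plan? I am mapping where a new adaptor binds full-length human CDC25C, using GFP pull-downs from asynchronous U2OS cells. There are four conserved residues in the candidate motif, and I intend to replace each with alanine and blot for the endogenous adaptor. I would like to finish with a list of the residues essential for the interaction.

Make each mutant twice, with and without S216A, and include wild type and S216A alone, giving ten constructs. S216 phosphorylation inhibits CDC25C, and a distant substitution that increases it could abolish binding without removing any contact. Blot the pull-downs for adaptor and phospho-S216, normalising both to precipitated CDC25C. Score singles against wild type and doubles against S216A. Raised phosphorylation together with restored binding in the double points to regulation. Reserve "essential" for residues needed on both backgrounds, and only after checking that those mutants fold.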